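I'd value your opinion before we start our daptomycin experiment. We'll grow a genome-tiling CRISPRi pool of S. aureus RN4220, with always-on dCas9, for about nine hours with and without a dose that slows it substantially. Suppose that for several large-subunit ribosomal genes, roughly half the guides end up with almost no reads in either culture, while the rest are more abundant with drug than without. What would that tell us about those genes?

It would suggest that partial knockdown raises relative fitness in daptomycin. Don't reject the genes because their guides seem to disagree. In this system, many strong coding-strand ribosomal guides drop out regardless of drug, and the gently repressing template-strand guides remain.

Sort your guides by strand to confirm that pattern, and check that the missing ones were in the inoculum. Where a gene's coding-strand guides have fewer than 10 reads in both cultures, give it a separate, labeled template-strand score. Use normalized log2(drug/no drug), judged against intergenic guides. Averaging in the empty guides could dilute the signal. Elsewhere, keep coding-strand scoring.

Protection is plausible, since mild inducible knockdown of rplB improves survival at a daptomycin dose lethal to most wild-type cells. Slower metabolism or persister formation might explain it. Slow growers may also look enriched if your treated pool doubles fewer times, although the ribosomal shift appears even at similar densities.

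Remake one or two of the enriched strains and count colonies with and without daptomycin. Call the knockdown protective if they survive better than a non-targeting control.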